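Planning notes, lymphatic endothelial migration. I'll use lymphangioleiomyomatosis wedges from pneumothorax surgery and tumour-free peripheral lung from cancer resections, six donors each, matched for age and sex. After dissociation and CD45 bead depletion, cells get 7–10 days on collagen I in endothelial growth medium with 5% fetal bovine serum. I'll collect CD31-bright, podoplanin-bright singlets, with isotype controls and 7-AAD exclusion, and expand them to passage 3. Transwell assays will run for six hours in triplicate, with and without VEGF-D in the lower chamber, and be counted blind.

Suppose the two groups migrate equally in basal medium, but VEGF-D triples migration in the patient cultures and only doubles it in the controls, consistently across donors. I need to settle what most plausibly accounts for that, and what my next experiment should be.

My first question is whether both sets of cultures are really lymphatic endothelium. Pleural wedges contain mesothelial cells, which are podoplanin-bright and grow readily. However, they are essentially CD31-negative, so a CD31-bright singlet gate should remove them. To turn a threefold response into a twofold one by dilution, unresponsive cells would have to supply about half the basal migrants, and do so consistently in the controls. That is unlikely, especially as the pneumothorax wedges should carry more reactive mesothelium. PROX1 and calretinin staining at passage 3 would confirm this cheaply.

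I also wonder whether pneumothorax-related inflammation, rather than the disease, primed the patient cells. Acute effects should largely fade over weeks in shared medium, so I consider this the less likely explanation, although primary spontaneous pneumothorax tissue would be a useful later comparison. Equal basal migration argues against a general difference in motility or culture health.

I would therefore read this as a lasting increase in VEGF-D responsiveness in the patient lymphatic endothelium, most plausibly through more abundant or more active VEGFR-3. Next I would measure surface VEGFR-3 and VEGFR-2 at matched passage, along with VEGF-D-induced receptor, ERK and AKT phosphorylation. I would then repeat the migration assay across VEGF-D doses while blocking each receptor separately, since mature human VEGF-D activates both. If VEGFR-3 blockade removes the gap, and partial knockdown to control levels restores a twofold response, receptor abundance explains it. If levels are equal, I would turn to partners such as neuropilin-2 and integrin α9.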